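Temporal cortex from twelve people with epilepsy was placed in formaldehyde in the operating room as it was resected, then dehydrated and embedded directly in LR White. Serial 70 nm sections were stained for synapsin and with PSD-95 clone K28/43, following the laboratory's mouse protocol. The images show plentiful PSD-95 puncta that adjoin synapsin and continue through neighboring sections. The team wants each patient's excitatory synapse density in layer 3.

A synapse becomes a countable spot only if the antibody recognizes its target in the embedded tissue. For K28/43, that link breaks in autopsy cortex or after osmium, where sibling clones need screening. These specimens came from surgery and were embedded without osmium, so the team should keep K28/43.

Each synapse usually crosses several sections, so align the images and merge consecutive profiles into single objects. Count those beside synapsin, excluding lipofuscin. Each section contributes 0.07 µm of depth, so density = count ÷ (area in µm² × number of sections × 0.07 µm).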